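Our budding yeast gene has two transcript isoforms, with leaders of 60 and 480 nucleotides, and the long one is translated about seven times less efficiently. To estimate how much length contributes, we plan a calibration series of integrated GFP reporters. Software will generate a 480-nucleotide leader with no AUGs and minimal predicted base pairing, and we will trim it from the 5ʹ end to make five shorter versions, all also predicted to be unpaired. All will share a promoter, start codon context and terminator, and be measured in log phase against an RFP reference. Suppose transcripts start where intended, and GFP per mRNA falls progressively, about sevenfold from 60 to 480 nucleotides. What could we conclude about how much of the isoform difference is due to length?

The reporters span the same lengths as the isoforms and show the same sevenfold drop, which invites the reading that length explains everything. That depends on whether the longer reporters gained anything besides nucleotides.

The promoter, start context and terminator are shared, and the transcripts start where intended. Expressing GFP per mRNA accounts for abundance, while log-phase growth and the RFP reference make general physiology an unlikely explanation. Each truncation has a different sequence next to the cap, but chance end effects would probably give an irregular pattern, and a single inhibitory element would give a step.

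The design rule worries me more. Software asked to avoid pairing across 480 nucleotides will probably strip out G and U and favour repetitive sequence rich in A, or A and C. Such RNA is not necessarily inert. It could recruit poly(A)-binding protein or other factors, or change how ribosomes load and scan. Because the leaders are nested pieces of one parent, every increase in length also increases the dose of that unusual sequence. A cumulative composition effect would give just the smooth decline observed, and predicted lack of pairing cannot exclude it.

The natural extension presumably has a quite different composition, and may repress through upstream reading frames or structure. Two sevenfold effects could therefore agree while having separate causes.

I would conclude that progressively more of this particular synthetic sequence lowers output per mRNA, and that the series does not yet assign any fraction of the isoform difference to length, or even set a bound. My one check would be a second length series in the same reporter, built from AUG-free pieces of well-translated yeast leaders with composition resembling the native extension. A matching decline would support a general length cost, while a well-translated 480-nucleotide version would undermine it. I am confident that the present result cannot settle the matter, although the composition effect itself remains only a suspicion.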